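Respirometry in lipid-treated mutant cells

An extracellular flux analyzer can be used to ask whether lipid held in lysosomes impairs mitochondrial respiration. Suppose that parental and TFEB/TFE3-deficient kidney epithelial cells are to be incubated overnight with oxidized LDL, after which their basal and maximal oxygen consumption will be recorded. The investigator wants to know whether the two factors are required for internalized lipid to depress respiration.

The analyzer cannot distinguish a cell that tolerates lipid from one that contains very little. Mouse fibroblasts lacking these factors can accumulate less dextran, and can emerge from exposure to an oxidized cholesteryl ester with no detectable extra cholesterol and no lysosomal enlargement, probably because they take in little of it. Laboratories have reached differing results on uptake, and kidney cells given lipoprotein may or may not share the deficit. The experiment therefore starts by establishing what each line holds.

First, prepare a parallel plate and harvest it when respiration would be read. Wash the cells and calculate, for each line:

Load = cargo per mg protein in treated cells − cargo per mg protein in vehicle cells

This is the measurement on which the interpretation rests. Total cholesterol will serve, although it is indirect, since injured lysosomes can also collect lipid from the medium.

Second, measure dextran accumulation alongside, while letting the cargo govern the decision. General indicators can disagree. In the knockout fibroblasts, albumin uptake falls only slightly, and scavenger receptors change in both directions.

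Third, if the loads agree, retain the common dose. If the mutant holds less, test a matrix of concentrations and incubation times, reaching higher concentrations for the mutant and pairing each condition with its vehicle.

Fourth, plot the change in oxygen consumption against load, and compare the lines where their loads overlap, preferably at several levels. A mutant that keeps respiring at a load that impairs the parent supports a role for the factors after uptake. Curves that coincide indicate that unequal loading accounts for the apparent protection.

Finally, if no conditions overlap, try a different delivery route, or load the cells first and deplete the factors afterward. Report any equal-dose result as the total effect of the deletion, uptake included, and decide whether internalized lipid acts through TFEB and TFE3 from the comparison at equal loads.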